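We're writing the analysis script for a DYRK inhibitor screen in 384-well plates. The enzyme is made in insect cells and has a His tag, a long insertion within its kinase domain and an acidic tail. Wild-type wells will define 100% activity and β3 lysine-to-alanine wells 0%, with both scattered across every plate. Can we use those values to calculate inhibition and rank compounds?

Plate-position effects would be most screeners' first concern, but scattering the controls lets you track those. I'd look instead at your zero, which comes from something presumed silent. If it still functions, every value referred to it is shifted. Mammary lineage tracers face this when cells become marked in pregnant mice never given the inducing drug, probably because the genetic switch leaks.

Your mutant wells carry that presumption of silence, and the insertion makes it doubtful. If they were half active, a compound that really inhibited by 50% would score 100%. Better compounds would overshoot, and might be clipped or rejected as artefacts.

That much activity does survive lysine replacement in one divergent DYRK. The mutant is nevertheless strongly dominant negative, unlike some far less active ones, so behaviour in cells cannot certify your zero. Before fixing the script, compare lysine, activation-loop and catalytic-aspartate mutants with wild type, at equal concentrations and within the linear range. Subtract a mock purification from each, and define 0% with a well-behaved mutant that sits near that background.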